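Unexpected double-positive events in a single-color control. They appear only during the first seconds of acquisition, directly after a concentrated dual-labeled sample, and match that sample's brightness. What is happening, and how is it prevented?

This is almost certainly sample carryover. Cells from the concentrated dual-labeled sample remain in or on the probe and tubing, then pass through at the start of the next acquisition. Both the timing and the matching brightness fit, whereas a compensation error would persist throughout the run.

To confirm it, run the dual-labeled sample followed by a tube of clean buffer, and plot fluorescence against time. You should see the same early burst, even though the tube contains no cells.

These steps should prevent it:

1. Run unstained and single-color controls first, leaving bright or concentrated samples until last.
2. Use the probe wash or backflush between tubes. After a concentrated sample, also run clean buffer or water for 30 to 60 seconds at high flow, until the event rate returns to background. Replace that rinse tube regularly, since it collects cells too. On a plate loader, add wash cycles or blank wells.
3. Dilute dense samples to roughly 1 to 5 million cells per ml and filter through a 35 to 40 µm mesh. For sticky cells, add 1 to 2 mM EDTA.
4. Let each sample run for about 10 seconds before recording, so residual cells clear and the flow settles.

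If carryover persists, run the manufacturer's cleaning cycle, typically 10% bleach for 5 to 10 minutes followed by water for at least as long. If that fails, ask the core to check the backflush and the sample line. Should double positives start appearing throughout the control run, the tube itself has probably been contaminated, so make a fresh one.

Your existing file is probably still usable. Exclude the first seconds with a time gate, check that the double positives disappear, and recalculate compensation if this control was used for it. Check any experimental files acquired after concentrated samples as well, because the same carryover could pass for a rare population.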